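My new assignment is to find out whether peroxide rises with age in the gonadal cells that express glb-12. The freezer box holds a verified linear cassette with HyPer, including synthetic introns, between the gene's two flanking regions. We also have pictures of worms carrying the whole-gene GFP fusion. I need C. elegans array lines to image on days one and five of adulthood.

Somatic gonad signal from these flanks requires native glb-12 introns, and HyPer's synthetic ones won't do instead. Injected alone, this cassette could leave my target cells dark.

Rather than rebuild it, I'll amplify intron 1, introns 2–3, and intron 4 from genomic DNA. Each purified product goes in at 2–6 ng/µL, alongside HyPer at 50 ng/µL and a marker. How much this helps hasn't been measured, so I'll check gonads against fragment-free lines and the whole-gene fusion before starting the age series.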